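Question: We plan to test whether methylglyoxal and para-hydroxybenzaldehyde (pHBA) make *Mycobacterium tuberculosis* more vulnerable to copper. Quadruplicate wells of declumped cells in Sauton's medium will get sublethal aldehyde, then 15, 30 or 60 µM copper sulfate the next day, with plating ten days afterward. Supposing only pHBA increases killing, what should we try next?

Best answer: Before raising any dose, look at what both candidates are made to share. When a common condition lies outside one candidate's working range, adding more may achieve nothing. The repair enzyme APE1 barely cuts peptide-bearing DNA lesions in its usual buffer, even in great excess, yet cuts them with less magnesium and slightly more acidity.

For you, that condition is the order of addition, and it could make you discard a real sensitizer. Expect methylglyoxal pretreatment to leave more survivors than copper alone, possibly because it induces defenses.

Change the timing next, since it can flip the result. Methylglyoxal increases killing when added with copper, so dilute it freshly and add them together, keeping its dose nontoxic. Leave pHBA at 1.2 mM, 24 hours ahead, because it appears to protect when added simultaneously. Run the old and new methylglyoxal schedules side by side with time-matched controls, and plate from undiluted through 10⁻⁶ so that either direction is countable.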